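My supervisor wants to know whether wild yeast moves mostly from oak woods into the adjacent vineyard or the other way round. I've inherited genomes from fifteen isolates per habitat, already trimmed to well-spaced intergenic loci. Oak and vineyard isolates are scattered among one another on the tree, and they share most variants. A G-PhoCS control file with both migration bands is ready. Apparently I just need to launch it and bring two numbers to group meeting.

Would I get the same two numbers twice? With isolates this intermingled, Nm may well exceed 1. In that range, a new seed can change which habitat looks like the donor, however well each chain mixes. The likely explanation is that near-panmixia erases most of the evidence for direction.

I'll launch four seeds and keep their outputs apart. Migrants into the vineyard equal the mutation-scaled oak-to-vineyard rate times the vineyard's θ, divided by 4. The reverse calculation uses the oak θ. Should either exceed roughly 1, I can't take either at face value.

That cutoff comes from a narrow set of conditions, so I should test it for yeast. I can simulate our sizes, divergence and sampling under one-way and equal exchange, spanning Nm from 0.01 to 10, then fit each dataset several times with this control file. Wrong donors or spurious imbalance would rule out a directional claim.

My slide will show all four runs beside FST as an independent check. If Nm is high, its heading will be "Extensive exchange, direction undetermined" until reruns and simulations both say otherwise.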